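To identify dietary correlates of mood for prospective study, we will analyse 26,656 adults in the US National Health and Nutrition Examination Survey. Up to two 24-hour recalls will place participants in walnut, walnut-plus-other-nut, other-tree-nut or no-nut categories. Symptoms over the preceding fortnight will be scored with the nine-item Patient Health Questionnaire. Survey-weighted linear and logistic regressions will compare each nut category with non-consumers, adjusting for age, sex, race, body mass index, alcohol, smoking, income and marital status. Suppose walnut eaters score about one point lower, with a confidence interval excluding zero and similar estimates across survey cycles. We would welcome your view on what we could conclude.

A walnut reaches this dataset only if it is eaten on a recall day, remembered and coded. Occasional eaters, and people who overlook walnuts in mixed dishes, will often land in the no-nut group. This generally dilutes a contrast. For reporting to create one, people with more symptoms would have to omit walnuts substantially more often, which is possible but unlikely to explain a whole point.

The recorded walnut then carries its eater's other characteristics into the regression. Nut eaters may be more active, better educated or healthier than non-consumers, and the listed covariates capture only part of that. Such differences could plausibly account for a good share of one point, and they would recur in every cycle. They would explain why the correlate exists without making it any less a correlate. The other-tree-nut group also provides a useful check, since a similar reduction there would suggest a general feature of nut eaters. Any claim specific to walnuts needs a direct contrast between those groups.

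Finally, intake is paired with symptoms from about the same period. Low mood can change appetite and food choice, and appetite is itself one of the nine items. That item alone is unlikely to supply a full point, as it spans only zero to three and most people score zero, but the broader direction of influence cannot be established here. The stated aim does not require it to be.

The supportable conclusion is that US adults reporting walnut consumption have modestly lower depressive symptom scores than those reporting no nuts, by about one point on a 27-point scale, after the stated adjustments and consistently across cycles. This is a sound cross-sectional association and a reasonable candidate for prospective study. It does not establish that walnuts improve mood or outperform other nuts, so the follow-up should measure habitual intake, baseline symptoms, activity and overall diet quality.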